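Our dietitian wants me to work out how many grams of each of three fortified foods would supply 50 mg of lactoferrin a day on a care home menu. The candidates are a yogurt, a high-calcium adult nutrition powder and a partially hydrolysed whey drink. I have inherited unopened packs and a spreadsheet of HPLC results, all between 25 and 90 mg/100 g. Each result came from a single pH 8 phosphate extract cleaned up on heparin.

The portion in grams is 5,000 divided by the content in mg/100 g. If the assay finds only half the protein, I will recommend twice the necessary portion. Nothing in the spreadsheet excludes that, because external standards cannot reveal protein left in the food or kept off heparin by calcium.

Plain phosphate may well be adequate. However, laboratories get conflicting recoveries, notably from partially hydrolysed formula, and the explanation is untested. I need a separate check for each food.

I'll start with spikes spanning the expected contents and two extractions in warm 0.2 M phosphate, pH 8. My percentage recovery will be 100 × (spiked − unspiked) / added.

Wherever that is under 90%, I'll also spike after extraction. If the late spike comes back, the loss lies in extraction; otherwise the column is implicated. Then I'll make fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, setting pH 6.0 at the end. I won't screen the additives singly, since that could hide their combined benefit, or stay at pH 8, where the mixture does worse. Capture should withstand the urea, but the recipe rests on little evidence, so I'll verify that standards bind and redo the spikes. With everything below 100 mg/100 g, I'll allow for two or three extractions.

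For each measurement I'll homogenise, check pH, spin, re-extract the pellet and pool. The aqueous extract goes onto heparin, followed by a wash and elution in buffer with 1 M NaCl. I'll run wide-pore C4 using water and acetonitrile, both with 0.1% trifluoroacetic acid, and detect at 280 nm. My 10–250 µg/mL curve must reach r² of 0.995.

Multiplying eluate concentration (µg/mL) by eluate volume (mL) and by the ratio of total to loaded extract, then dividing by ten times the sample mass (g), gives mg/100 g. Only then will I calculate portions, noting that they refer to heparin-binding lactoferrin and may omit protein denatured in manufacture.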